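An antibody added to stimulated blood vessel cells catches the protein von Willebrand factor as it leaves its storage granules, marking the exits but also obstructing them. Add an actin-disrupting drug, and many more granules fuse with already-fused ones, probably because trapped cargo stalls membrane recovery. Neither agent does much alone, so the drug gets undeserved credit.

In general, a label given to every group can still help to create the difference between them.

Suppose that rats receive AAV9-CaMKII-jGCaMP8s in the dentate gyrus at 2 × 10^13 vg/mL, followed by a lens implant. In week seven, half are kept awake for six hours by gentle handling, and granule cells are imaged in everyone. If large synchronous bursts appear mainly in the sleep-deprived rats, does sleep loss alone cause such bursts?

Both groups again carry a label within the machinery under study, where it may change how that machinery answers a challenge.

| Secretion | Rat imaging |
|---|---|
| Antibody | jGCaMP8s |
| Actin drug | Sleep loss |
| Extra fusion | Bursts |

Sleep loss might be credited with something that requires the indicator too. Quiet controls would not exclude this.

The specific warning comes from mice, where strong viral expression of jGCaMP8s or GCaMP6s in granule cells can cause generalized seizures, typically at weeks six to eight. GCaMP6f almost never does. Extension to rats, and any interaction with sleep, are suspicions that need testing. Put seizure risk ahead of sensitivity, and pilot diluted GCaMP6f for the full duration. Record EEG, EMG and video for 24–48 hours weekly in implanted indicator and GFP rats, both rested and sleep-deprived. If sleep loss is sufficient, electrical bursts should also appear in the deprived GFP animals, so add a dentate electrode to catch local events that cortical EEG can miss.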